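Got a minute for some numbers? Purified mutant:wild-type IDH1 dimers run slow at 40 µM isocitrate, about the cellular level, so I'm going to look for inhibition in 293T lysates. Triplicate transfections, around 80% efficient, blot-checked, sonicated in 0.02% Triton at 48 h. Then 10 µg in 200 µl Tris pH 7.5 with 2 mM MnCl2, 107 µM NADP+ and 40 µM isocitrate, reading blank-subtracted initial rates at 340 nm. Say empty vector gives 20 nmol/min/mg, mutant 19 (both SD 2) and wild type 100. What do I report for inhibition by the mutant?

I'll check the rates first. Empty vector uses 0.2 nmol/min from 8 nmol of isocitrate, giving roughly 0.006 absorbance units per minute, which is measurable. Wild type runs five times faster and needs an early slope, but the mutant comparison has a few minutes before depletion matters.

Could using only 40 µM isocitrate hide inhibition? I doubt it. That is where the purified dimers are slow, and it approximates the cellular level. A defect in substrate affinity would be masked by saturating isocitrate, so this is a sensible concentration to test.

I also wonder how much of the baseline the mutant can reach. About 20% of cells are untransfected, sonication releases mitochondrial IDH2, and some older IDH1 dimers will persist. Wild type adds four times the baseline activity, so similarly expressed mutant should capture most newly made subunits. If IDH1 supplies roughly half to all of the baseline and 60% of it pairs with mutant in transfected cells, complete inactivation would lower the total by roughly 25 to 50%. That should generally show, although a partial effect could be missed.

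The observed difference is 1 nmol/min/mg, with a standard error of about 1.6 and a 95% margin of about 4.5. I'd report no detectable inhibition of endogenous NADP-dependent IDH activity at 40 µM isocitrate: the mutant gives 95% of the vector rate (95% interval roughly 72 to 118%), while wild type gives 500%. The nominal 5% reduction is within noise, and inhibition of total activity beyond about 30% is unlikely.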